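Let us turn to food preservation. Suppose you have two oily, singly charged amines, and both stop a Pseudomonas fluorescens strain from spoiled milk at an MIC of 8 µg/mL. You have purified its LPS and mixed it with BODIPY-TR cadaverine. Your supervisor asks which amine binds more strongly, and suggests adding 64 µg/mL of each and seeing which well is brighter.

That quick comparison could crown the wrong winner. These molecules can free plenty of dye at a quarter of their MIC, yet from around twice the MIC the glow can fade, even below their critical micelle concentration. We suspect that dye quenches itself inside micelles built from amine and LPS together, so controls without LPS can look perfect.

Choose 1, 2, 4 and 8 µg/mL, and compare equal molarities while both signals are rising. Few compounds support this rule, so first find your own turning point by titrating to 32 with LPS present.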